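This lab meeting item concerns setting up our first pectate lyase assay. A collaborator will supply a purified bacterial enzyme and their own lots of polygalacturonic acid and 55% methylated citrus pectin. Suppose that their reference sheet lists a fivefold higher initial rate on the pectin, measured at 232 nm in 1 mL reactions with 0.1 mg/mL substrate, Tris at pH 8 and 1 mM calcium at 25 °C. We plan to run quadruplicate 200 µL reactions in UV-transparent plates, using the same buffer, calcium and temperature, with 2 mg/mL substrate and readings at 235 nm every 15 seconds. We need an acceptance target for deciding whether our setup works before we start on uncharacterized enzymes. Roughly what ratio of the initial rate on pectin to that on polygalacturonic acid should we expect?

Can I simply adopt fivefold? Only if the changes affect both substrates equally. Plate path length cancels in a ratio, 232 and 235 nm lie on the same broad product absorption band, and the collaborator's lots remove differences in material. That leaves the substrate concentration.

Could saturation change the ratio? Yes. At low concentration, rates reflect both turnover and Km, whereas near saturation they mainly reflect turnover. If pectin wins through a lower Km, its advantage could vanish at 2 mg/mL. The sheet cannot exclude that.

Is the calcium really unchanged? Only its total is. At about 176 g per mole of residues, polygalacturonic acid supplies 100/176 ≈ 0.57 mM carboxylate in the reference assay and 2000/176 ≈ 11 mM in ours. At two carboxylates per ion, 1 mM calcium goes from excess to well below the polymer's nominal capacity. Because the enzyme needs calcium, adding substrate could actually slow it.

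Can I at least predict the direction? Polygalacturonic acid binds calcium more strongly than methylated pectin, so depletion could widen the ratio. Saturation could narrow it, and calcium-induced aggregation could also change substrate accessibility. I have no grounds to assume these effects cancel.

Would the reference concentration be readable in a plate? Cleaving 5% of 0.57 mM linkages gives about 0.028 mM product. With an extinction coefficient of 4.6 per mM per cm and a 0.55 cm path, the absorbance change is 0.028 × 4.6 × 0.55 ≈ 0.07, which is modest but workable.

What should we expect, then? I cannot defend any target ratio at 2 mg/mL. I would run the acceptance test at 0.1 mg/mL and expect roughly fivefold there, provisionally accepting about four to six. I am fairly confident of that, provided we choose an enzyme dilution that gives linear, measurable slopes on both substrates.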